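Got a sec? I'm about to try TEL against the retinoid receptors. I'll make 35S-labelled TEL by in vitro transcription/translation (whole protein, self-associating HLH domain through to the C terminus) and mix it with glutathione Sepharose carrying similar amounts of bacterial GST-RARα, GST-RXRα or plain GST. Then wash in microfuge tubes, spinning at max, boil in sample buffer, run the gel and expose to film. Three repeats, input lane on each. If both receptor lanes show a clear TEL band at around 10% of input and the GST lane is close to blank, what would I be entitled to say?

A pull-down counts any labelled protein that ends up with the beads, whether it is bound to the bait or has just sedimented alongside it. TEL's HLH domain does polymerise, and a full-speed spin could bring down large aggregates, so trapping is a reasonable thing to wonder about.

However, the plain GST tube gets the same TEL, the same Sepharose, a similar protein load and the same spins. Aggregates that pelleted or lodged among the beads would turn up there too. With that lane nearly blank and both receptor lanes at around 10% of input across three repeats, trapping doesn't explain your bands. Self-association might increase the signal by letting each receptor capture several TEL molecules, but that still requires the receptor to capture TEL.

So you'd be entitled to say that full-length TEL associates in vitro with both RARα and RXRα, that the association depends on the receptor portion of each fusion, and that it needs no added retinoid. Recovering 10% of input is a convincing pull-down, though it isn't a measure of affinity. I'd write "binds in vitro" and reserve "directly" for purified proteins, since the TEL arrives in translation lysate. Whether they associate in cells, and whether that alters retinoid signalling, are the next questions. Go ahead as planned, and show the input and GST lanes beside the receptor lanes on the same exposure.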